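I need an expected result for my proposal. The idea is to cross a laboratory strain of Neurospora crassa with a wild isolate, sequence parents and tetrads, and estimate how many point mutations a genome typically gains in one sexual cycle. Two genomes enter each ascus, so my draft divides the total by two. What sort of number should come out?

Most of the count will come from repeat-induced point mutation (RIP), so the answer depends on whether both parents perform it. A proficient genome averages around 135 mutations per cycle, with wide variation among strains. Two such parents should give me something of that order.

But I can't assume this of the wild isolate. FGSC2225 gains only about five, even with a proficient partner. If mine behaves that way, my draft calculation will give around 70, which describes neither parent. The progeny would still be full of RIP from the other genome, so nothing in the pooled data would warn me.

Here is what I need to do.

First, I'll call mutations against both sequenced parents, counting each distinct change once per ascus.

Second, I'll use neighbouring parental variants to assign each change to the genome in which it arose.

Third, I'll check coverage in each parent's duplicated sequence. A strain with few susceptible repeats, or with repeats that map badly to the reference, could give a low count too.

Fourth, I'll look in the well-covered duplications for clusters of C-to-T or G-to-A changes, one parent at a time. A mere difference in totals won't persuade me that either is deficient. I'm looking for a parent that contributes almost none of these changes across many asci.

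Fifth, I'll choose the denominator. If both are proficient, I can divide the combined count by twice the number of asci. If one is nearly inactive, I'll leave it out of the typical rate, report it separately, and divide the proficient parent's own count by the number of asci, with no halving.

The proposal will predict on the order of a hundred mutations per proficient genome per cycle, and will commit me to checking each parent before combining them.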